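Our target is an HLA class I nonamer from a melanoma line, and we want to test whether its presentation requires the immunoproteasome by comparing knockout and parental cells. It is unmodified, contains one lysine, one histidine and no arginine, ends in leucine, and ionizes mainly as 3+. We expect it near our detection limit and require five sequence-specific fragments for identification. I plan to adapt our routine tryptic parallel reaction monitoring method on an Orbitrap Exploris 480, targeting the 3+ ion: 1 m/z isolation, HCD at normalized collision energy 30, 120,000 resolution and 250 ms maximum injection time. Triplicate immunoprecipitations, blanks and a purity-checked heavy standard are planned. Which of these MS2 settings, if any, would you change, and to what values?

Near the detection limit, your identification depends on the fifth-best fragment, so what matters is how many ions you collect and how many end up as informative products.

At 120,000 resolution the transient lasts about 256 ms, so a 250 ms fill runs almost entirely in parallel with detection. Alternating light and heavy targets takes a little over half a second, giving more than twenty points across a 15-second peak. Longer fills could collect more ions, but at the cost of sampling, and your pairing is already efficient.

A 1 m/z window sacrifices some transmission but limits interference from the many similar peptides in an HLA eluate. A typical heavy leucine or lysine shifts a 3+ precursor by 2.3 to 2.7 m/z, well outside that window. Your purity check and blanks address light contamination and carryover.

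The collision energy is more doubtful, because 30 suits tryptic peptides, in which a C-terminal lysine or arginine holds a charge and supports a robust y series. Your peptide has three protons on just nine residues, with only the N-terminus, lysine and histidine as basic sites. There is no arginine to sequester a proton, and charge repulsion helps move protons onto the backbone, so it should cleave at low energy.

Could normalization compensate for this? It adjusts for m/z and charge, but knows nothing about sequence or proton mobility. At 30, I would expect the longer b and y ions, especially multiply charged ones, to break again into immonium ions, internal fragments and short termini. An abundant standard could still give a convincing spectrum while the endogenous peptide falls below five useful fragments. A modest decrease in the knockout could then look like complete loss, and replicates would not correct that.

I would therefore lower the normalized collision energy to about 20, keeping 1 m/z isolation, 120,000 resolution and 250 ms. Since the exact optimum depends on the sequence, run your heavy standard from 14 to 30 in steps of two before using any immunoprecipitate. Fix the energy at the value that maximizes the fifth-strongest sequence-specific fragment, counting doubly charged products, and use it for both light and heavy peptides.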